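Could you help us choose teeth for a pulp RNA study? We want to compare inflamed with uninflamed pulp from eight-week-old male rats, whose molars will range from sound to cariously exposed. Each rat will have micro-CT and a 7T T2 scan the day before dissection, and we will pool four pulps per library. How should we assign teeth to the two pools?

You will be sorting samples by an indirect sign and then destroying them, so the sign has to distinguish the groups. If healthy tissue shares it, or the sickest tissue loses it, each group contaminates the other and real differences shrink.

Sorting by T2 brightness invites both errors. Healthy pulps would enter your inflamed pool because of their bright horns, while badly inflamed ones could pass as quiet because they have darkened. You could miss the very transcripts you want.

A bright horn is present in nearly all sound molars at this age and looks similar under moderate caries, so it can't identify early pulpitis. Take your uninflamed pool from teeth that are sound on micro-CT, however bright their horns. For the inflamed pool, choose inner-third lesions where brightness spreads further through the coronal pulp on adjacent slices. Don't rank them by peak signal, which shows no detectable rise. Make a separate, severe pool from exposures with a focal dark zone, and leave middle-third lesions out. Before extracting, reserve a few teeth from each category to confirm the assignments by CD43 and CD68 staining.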